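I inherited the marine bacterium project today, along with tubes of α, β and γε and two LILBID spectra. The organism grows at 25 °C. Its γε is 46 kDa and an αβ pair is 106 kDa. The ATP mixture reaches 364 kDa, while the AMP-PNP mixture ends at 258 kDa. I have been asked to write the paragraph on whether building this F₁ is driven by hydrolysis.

I must try ADP and ATPγS before writing anything. Since (258 − 46)/106 = 2, only the third pair is missing, and its incorporation may be sensitive to AMP-PNP itself.

I'll run both beside ATP, AMP-PNP and no nucleotide, keeping nucleotide and MgCl₂ at 2 mM each through assembly and measurement, with identical instrument settings. If ADP reaches 364 kDa, hydrolysis is unnecessary and the original spectra would have misled me. Other labs report mixed outcomes, so I need to see each ligand's endpoint for myself.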